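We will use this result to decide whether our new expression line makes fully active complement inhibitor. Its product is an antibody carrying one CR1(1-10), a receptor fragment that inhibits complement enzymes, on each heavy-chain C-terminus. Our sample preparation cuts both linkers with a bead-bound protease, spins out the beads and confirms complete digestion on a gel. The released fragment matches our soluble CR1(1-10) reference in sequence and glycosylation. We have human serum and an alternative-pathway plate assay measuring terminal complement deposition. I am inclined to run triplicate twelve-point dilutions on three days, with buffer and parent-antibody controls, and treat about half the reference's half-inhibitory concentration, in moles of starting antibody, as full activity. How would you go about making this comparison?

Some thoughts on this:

Each antibody has two heavy chains, so complete cleavage releases two CR1(1-10) molecules. If both are as active as the reference, one nanomolar starting antibody supplies two nanomolar inhibitor, and the half-inhibitory concentration expressed as antibody should be half the reference value.

That arithmetic could fail for an intact fusion, where two tethered fragments might bind clustered C3b more tightly or obstruct each other. Here, though, both linkers are cut and digestion is confirmed. The fragments diffuse independently and match the reference in sequence and glycosylation, so I see no basis for an avidity correction. Any difference in folding that lowers potency is exactly what the comparison should detect.

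The digest still contains the antibody portion, which might affect complement on its own. Alternative-pathway conditions suppress the calcium-dependent classical pathway, and serum already supplies abundant immunoglobulin. The parent-antibody control should expose any remaining effect. Free protease could in principle consume complement proteins and mimic inhibition, but it is immobilised and spun out, and any trace would be diluted into serum rich in protease inhibitors.

The alternative pathway also amplifies itself, so terminal deposition need not fall in proportion to inhibitor concentration. That can steepen the curves, but identical free fragments at identical concentrations should give the same response however nonlinear the system is. The twofold shift survives, even if the inhibitor is substantially depleted by binding its targets.

Finally, I need the assay to resolve that shift. Material with only half its fragments active would give a ratio near one instead of one half. Twelve-point curves in triplicate on three days should separate those outcomes, with comparison against the reference cancelling much of the daily variation in serum activity. A loss of just a few percent would be beyond its resolution.

Go ahead as planned. I am confident that about half the reference's half-inhibitory concentration, in moles of starting antibody, is the right benchmark for full activity of the released fragments.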